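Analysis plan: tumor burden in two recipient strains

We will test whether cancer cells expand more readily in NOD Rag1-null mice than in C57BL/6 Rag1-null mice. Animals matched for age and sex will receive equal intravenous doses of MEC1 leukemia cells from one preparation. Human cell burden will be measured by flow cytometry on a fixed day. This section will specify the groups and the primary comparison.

Host comparisons with breast xenografts need both flank and mammary fat pad groups, because either location can leave a real effect undetected. This study uses intravenous MEC1, however, and that leukemia grows better in NOD than in C57BL/6 by this natural route. A second implantation site is unnecessary.

We will analyze coded samples from the same prespecified tissue with identical gates, treating each mouse as one observation. The study will proceed with two intravenous groups and report their burden ratio with a 95% confidence interval.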